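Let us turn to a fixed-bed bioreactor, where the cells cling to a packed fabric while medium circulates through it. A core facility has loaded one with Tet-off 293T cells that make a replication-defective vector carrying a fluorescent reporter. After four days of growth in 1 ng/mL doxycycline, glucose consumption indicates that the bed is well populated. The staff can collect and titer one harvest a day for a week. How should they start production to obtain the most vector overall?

Empty the reactor gently and refill it at once with warm medium lacking doxycycline, with no rinse cycle. Exchange the medium after 24 hours, sending that first batch to waste, and begin daily harvests at 48 hours.

You may object that the fabric holds liquid. Suppose the held liquid makes up a tenth of the refilled volume. One exchange takes you to 0.1 ng/mL and the next to 0.01, neglecting what the cells retain. Your feeding schedule clears the drug for you.

Flushing the bed can look better at first, because titer may peak strongly around the second or third harvest. It can then fall severalfold, whereas an unflushed bed generally produces more steadily. Disturbance of the cells probably contributes, although the fall can occur with little shedding, so detachment cannot explain it all.

Score the whole run, therefore: multiply each infectious titer by its harvest volume, add the products and divide by bed area. Reactor evidence is sparse, and the size of the benefit is unsettled. Run both versions yourself if you need only early material or if induction lags in an intact bed.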